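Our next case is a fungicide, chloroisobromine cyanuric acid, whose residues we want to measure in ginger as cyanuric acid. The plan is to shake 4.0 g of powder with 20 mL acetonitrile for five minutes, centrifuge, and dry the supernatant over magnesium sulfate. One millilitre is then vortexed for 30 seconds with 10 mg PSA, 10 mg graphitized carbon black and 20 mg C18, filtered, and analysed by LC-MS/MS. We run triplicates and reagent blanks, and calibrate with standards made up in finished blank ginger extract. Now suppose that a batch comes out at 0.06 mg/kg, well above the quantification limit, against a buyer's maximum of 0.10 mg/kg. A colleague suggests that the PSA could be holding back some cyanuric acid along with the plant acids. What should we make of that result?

A cyanuric acid molecule begins inside dry ginger, hydrogen-bonded to starch and other polar material. For five minutes it meets neat acetonitrile, which barely swells that matrix and is a poor solvent for it. Acetonitrile extraction of dried foods normally begins with wetting for this reason. Some residue is likely to be discarded with the pellet, and more may stay on the magnesium sulfate.

A molecule that does dissolve then meets PSA. It is a weak acid, with a pKa near 7 in water, and carries three N–H donors and three carbonyls. In acetonitrile, little competes for its hydrogen bonds to the amine surface, so the colleague's concern is chemically sound. The small dose, brief contact and competing plant acids may limit binding, but 10 mg still offers micromoles of sites against roughly 0.1 nanomole of analyte. The flat ring may also adsorb to the carbon.

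The calibration molecules experience none of this, because they enter finished extract. They correct for ion suppression but not for losses in preparation. Triplicates would share those losses, and reagent blanks would not reveal them.

The margin is modest: a reading of 0.06 mg/kg corresponds to a true 0.10 mg/kg at 60% overall recovery. Keeping 75% during extraction and 75% during cleanup would already fall below that. Such losses are quite plausible here, although their actual size needs measuring.

The result is therefore probably an underestimate and does not yet show that the batch meets the limit. Blank ginger should be spiked near 0.10 mg/kg and left to equilibrate before extraction, with separate spikes just before and after cleanup, and a version omitting PSA. The batch itself should be re-extracted after wetting, with isotope-labelled cyanuric acid added at the start, since fresh spikes can extract more easily than aged residues. Acceptance should rest on that recovery-corrected value.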